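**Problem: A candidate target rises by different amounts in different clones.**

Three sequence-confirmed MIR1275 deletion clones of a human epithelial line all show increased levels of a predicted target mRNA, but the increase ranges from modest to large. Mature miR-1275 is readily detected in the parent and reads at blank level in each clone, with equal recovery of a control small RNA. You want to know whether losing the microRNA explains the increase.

Restore the microRNA and see whether the target falls, because a comparison with the parent alone cannot exclude clonal variation.

1. Grow all lines to the same density.
2. Transfect each clone with a low-dose series of miR-1275 mimic or a control mimic.
3. Measure the target about two days later, looking for a return towards the parental level.
4. Test direct regulation with 3′ UTR reporters carrying an intact or mutated seed site.

Uneven residual microRNA would be a concern if the clones had only been genotyped. Both miR-1275 and miR-4466 match transcribed ribosomal repeats that older assemblies largely lack, so lingering signal would call for searching a complete assembly for candidate sources. Whether those repeats yield mature RNA is disputed, with mixed results between labs, so repeat the RNA assay in any new cell line.

Here the mature RNA has already been measured and is undetectable in every clone. No other locus is supplying a measurable amount. Treat the clones as true knockouts and interpret the rescue normally.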